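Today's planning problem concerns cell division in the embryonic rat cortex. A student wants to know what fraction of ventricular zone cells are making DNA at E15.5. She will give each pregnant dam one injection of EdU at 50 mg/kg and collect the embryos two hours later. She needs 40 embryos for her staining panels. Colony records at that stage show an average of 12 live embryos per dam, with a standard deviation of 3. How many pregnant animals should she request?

Before we use a colony average, we ask whether the treatment could change the count by collection day. With EdU, that becomes a concern when injected rats carry to term. The compound damages cells over subsequent divisions, so a single dose above about 25 mg/kg can leave fewer pups at birth.

Now look at her schedule. She collects after two hours, long before that delayed damage could reduce the number of embryos. Her familiar dose and her colony records both suit the job.

We therefore do the ordinary calculation, allowing for natural variation among litters. For roughly 95% assurance, find the smallest number of dams n for which n × mean − 1.645 × standard deviation × √n reaches the target. Four dams give 48 minus about 10, or 38, which is just short. Five give 60 minus about 11, or 49.

She should request five confirmed pregnant rats and inject 50 mg/kg as planned, with no extra allowance for losses from the label.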